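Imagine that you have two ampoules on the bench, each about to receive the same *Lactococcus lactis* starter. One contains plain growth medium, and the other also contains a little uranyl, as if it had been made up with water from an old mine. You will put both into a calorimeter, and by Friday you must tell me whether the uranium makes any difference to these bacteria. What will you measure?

Follow the heat all the way back to near baseline, and compare every phase. Add replicates, subtract cell-free blanks, and put heat flow on the vertical axis with accumulated heat on the horizontal. Keep your time plot for spotting lag.

Why wait so long? Because we know a strain of this bacterium that starts almost normally in uranyl, and then its second peak drops and slides left on that graph. Measure only the opening slope and you'd nearly miss it. On Friday, bring me the slope and each peak's height and position.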